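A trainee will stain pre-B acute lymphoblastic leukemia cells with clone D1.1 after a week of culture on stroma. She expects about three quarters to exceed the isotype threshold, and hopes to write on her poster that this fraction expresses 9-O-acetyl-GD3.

**Would that reading justify her sentence?** No. D1.1 also detects numerous proteins on blots of such cells, including a nucleolin-containing band near 100 kDa. Similar O-acetylated sugars are probably responsible, and proteins may add to cell staining.

**How could she confirm the lipid?** She should try immuno-overlay of extracted lipids on a thin-layer plate, keeping out alkali to protect the O-acetyl groups. Detection shows presence, though not how much staining the lipid causes.

**What belongs on the poster?** She should give the percentage of "D1.1-reactive cells" and withhold the ganglioside claim until it is confirmed.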